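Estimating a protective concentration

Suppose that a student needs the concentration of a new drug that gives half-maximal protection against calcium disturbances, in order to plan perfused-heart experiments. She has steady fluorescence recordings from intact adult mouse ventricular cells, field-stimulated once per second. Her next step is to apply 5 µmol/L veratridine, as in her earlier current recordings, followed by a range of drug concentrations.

Her curve could make an effective drug look inactive, because micromolar veratridine can overload paced cells irreversibly. Sodium probably accumulates over successive beats and drives calcium loading, so channel potency can overestimate the dose a hundredfold or more. She should begin near 20 nmol/L, expecting transients between stimuli within minutes. That figure is thinly supported, so she must count those events, lowering the dose if hypercontracture develops and raising it slightly if none appear. Once events persist in surviving cells, she can fit 1 − (mean count with drug)/(mean count without drug) against drug concentration.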